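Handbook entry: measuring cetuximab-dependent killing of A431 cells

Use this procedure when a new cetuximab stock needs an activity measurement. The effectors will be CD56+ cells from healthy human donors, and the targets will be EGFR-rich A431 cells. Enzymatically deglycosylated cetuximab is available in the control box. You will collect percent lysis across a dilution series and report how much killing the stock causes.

Lysis in these wells comes from both natural and antibody-driven killing, and deglycosylated antibody may contribute to the latter. A deglycosylated trastuzumab preparation can trigger primary CD56+ cells to kill HER2-rich targets at high doses. This is not established for cetuximab, so check for it.

1. Plate effectors and targets without antibody for each donor. These wells measure natural killing.
2. Subtract their lysis from every curve. This matters most, since subtracting an active control would understate the stock's activity.
3. Titrate deglycosylated and intact cetuximab together, up to your highest dose, in about three donors. Silence at low doses does not guarantee silence at high ones.
4. Include antibody-treated targets without effectors, to show whether lysis needs the CD56+ cells.
5. If the lot's effector-dependent lysis exceeds baseline beyond replicate scatter, record it as active and validate a replacement, such as F(ab')2 fragments. Assign no cause, because this comparison cannot identify one.
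6. Approve the lot as a negative control only at doses where it matches baseline in every donor while intact cetuximab kills.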